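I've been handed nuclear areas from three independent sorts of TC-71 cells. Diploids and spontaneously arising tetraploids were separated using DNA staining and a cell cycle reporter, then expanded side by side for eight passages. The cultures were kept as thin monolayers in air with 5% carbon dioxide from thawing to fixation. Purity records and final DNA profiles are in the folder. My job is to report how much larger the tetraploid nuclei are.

Can the sorted diploids serve as my denominator? I would hesitate if they had come through severe hypoxia before expansion. Such cells can look normal at sorting and develop enlarged nuclei over later passages, which shrinks the apparent difference from their tetraploid siblings.

These cultures had normal oxygen throughout, however. The diploid fraction is already unexposed and matched for passage, so the ordinary comparison is the right one, and I need no additional reference culture.

Within each sort, I'll divide the tetraploid median area by the diploid median area. For the figure, I'll plot log2(area / diploid median) with the same bins for both fractions. I'll also give the share of tetraploid nuclei above the diploid 95th percentile. The three sorts are my replicates, so I'll show all three ratios.

Twice the volume at unchanged shape would mean roughly 1.6 times the area, which gives me a sense of scale. I'll read the purity records and DNA profiles as routine confirmation of the labels, then write up the comparison as requested.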